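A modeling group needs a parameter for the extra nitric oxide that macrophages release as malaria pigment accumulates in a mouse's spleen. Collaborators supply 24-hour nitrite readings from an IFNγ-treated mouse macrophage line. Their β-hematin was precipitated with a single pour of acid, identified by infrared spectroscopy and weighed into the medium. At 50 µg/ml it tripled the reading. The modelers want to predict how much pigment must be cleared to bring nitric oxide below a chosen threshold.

The prediction depends on the increment above IFNγ alone, and that increment depends on crystal size. Fast acidification favors aggregates of roughly 0.1 µm crystallites with a normal infrared spectrum. Expect these to give about a threefold response where parasite-sized synthetic crystals give twofold. Subtracting the baseline leaves increments of two and one, so the preparation alone could double the parameter. Establish it afresh before fitting.

1. Stir 500 mg hemin gently in 100 ml degassed 0.1 M NaOH for 30 minutes. Still stirring, add propionic acid dropwise over 20 minutes to about pH 4. Hold unstirred at 70°C for 18 hours.
2. Wash three times for three hours in 0.1 M sodium bicarbonate, alternating with water. Alternate methanol and water three times, then vacuum-dry over phosphorus pentoxide.
3. Require uniform 0.8–1.0 µm crystals by scanning electron microscopy. The Cu Kα (031) and (131) diffraction peaks should be about 0.3° wide at half maximum, allowing for instrumental broadening. Widths near 0.8° indicate nanocrystals. Remake any batch that fails.
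4. Test the old and new batches at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ. Measure nitrite at 24 hours. Crystals alone should not raise it.
5. Calculate F as nitrite with crystals plus IFNγ divided by nitrite with IFNγ alone. The relative increment is F − 1.
6. Run natural pigment beside the validated batch at equal heme doses, and base the parameter on the natural pigment's curve.

Simply halving the old increment cannot replace the last step. Natural pigment bears lipids and can stimulate more than acid-precipitated hemozoin, so the original value might even be too low. That evidence is thin and leaves crystal size unmeasured. The round figures above also come from only one cell line, and responses in mouse liver are mixed, so any prediction for the spleen needs checking in tissue.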